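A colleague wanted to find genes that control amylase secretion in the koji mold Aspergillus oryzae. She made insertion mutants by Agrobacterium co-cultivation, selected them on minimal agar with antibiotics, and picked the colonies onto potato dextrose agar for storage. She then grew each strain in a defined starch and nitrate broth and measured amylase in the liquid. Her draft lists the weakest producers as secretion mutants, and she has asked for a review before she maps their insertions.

The list is premature, because a mold that cannot grow in the broth also releases little amylase. Minimal selection seems to exclude auxotrophs, which need a nutrient supplied, but those plates also held bacteria and untransformed hyphae. These neighbors may have fed deficient mutants, which rich agar would then preserve. The feeding explanation is unproven, but she can test her strains directly.

Rare survivors are enough to matter. Their share of hits is f × p / h, where f is their frequency in the collection, p their chance of scoring, and h the overall hit rate. In broth lacking their nutrient, p is nearly one. If f were 0.2% and h were 1%, they would fill a fifth of her list.

I recommend the following work before mapping.

1. Purify each hit from a single spore on rich agar, confirm that no bacteria remain, and wash the spores to limit nutrient carryover.
2. Spot equal spore numbers on rich agar, selection agar without antibiotics, and solidified screening medium. Include the parent, keep strains apart, and score diameter and density after about a week.
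3. Test sucrose, glycerol, ethanol and an organic acid as sole carbon sources in minimal medium.
4. Treat good growth only on rich agar as candidate auxotrophy. Weakness everywhere suggests a general defect, and failure on particular carbon sources suggests a utilization defect.
5. Give candidates amino acids, vitamins or nucleobases, pooled and then singly, and try ammonium in place of nitrate to detect assimilation defects. Poor growth alone does not identify a biosynthetic gene, since peroxisome mutants can look similar.
6. Measure biomass in the starch broth, and see whether supplementation restores both growth and amylase. Report counts for every class, and confirm causal genes by complementation or independent deletion.

Strains with normal biomass and little amylase will be her best secretion candidates.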